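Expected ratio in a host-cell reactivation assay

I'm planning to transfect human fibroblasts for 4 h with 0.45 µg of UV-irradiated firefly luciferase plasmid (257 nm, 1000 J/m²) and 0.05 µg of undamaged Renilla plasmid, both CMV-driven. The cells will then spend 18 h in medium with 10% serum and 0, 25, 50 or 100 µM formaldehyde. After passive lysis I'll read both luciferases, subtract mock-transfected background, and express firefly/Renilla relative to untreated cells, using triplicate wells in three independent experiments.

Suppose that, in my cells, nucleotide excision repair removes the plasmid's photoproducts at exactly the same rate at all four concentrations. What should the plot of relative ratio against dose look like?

Let's follow the plasmids. Both enter before formaldehyde is added, so delivery is matched across doses. The firefly template carries roughly several transcription-blocking photoproducts, and unrepaired copies stay largely silent. Equal repair returns the same fraction to service at every dose.

Next come RNA and protein. Could formaldehyde suppress their production and mimic poor repair? Both reporters use CMV and the same ribosomes, so general suppression largely divides out, as does cell loss. A false decline needs a selective effect on firefly. Its later expression and different turnover allow some mismatch, but that would take strong, time-varying stress, which is unlikely with these modest doses being bound by serum and metabolised by cells.

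Could formaldehyde instead crosslink the templates or inactivate the enzymes? At 100 µM or less, lesions should be rare over a few kilobases, and both plasmids are exposed. Remaining formaldehyde mostly leaves with the medium before lysis, and we read both enzymes from the same lysate.

We therefore expect an approximately flat line at 1, or 100%, from 0 to 100 µM, even if both raw signals fall somewhat. The UV penalty is common to every dose and disappears when we normalise to untreated cells.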